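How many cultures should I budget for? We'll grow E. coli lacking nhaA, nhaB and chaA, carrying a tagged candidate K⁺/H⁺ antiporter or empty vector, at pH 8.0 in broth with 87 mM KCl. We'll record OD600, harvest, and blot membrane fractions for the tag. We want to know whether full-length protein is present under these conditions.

This resembles a rescue experiment in which the cells have a fallback, making the missing function seem unneeded. Added potassium does let this host grow at pH 8.0, probably through other transporters. If growth were your evidence for antiport, you would omit KCl and read at 24 hours, keeping pH 8.0 because 8.5 can stop real positives.

But a fallback misleads only if it can produce the evidence you rely on. Host transporters cannot make your tagged protein, and growth of the empty-vector strain simply supplies your negative lane.

Keep the medium. Three independent cultures per strain is a reasonable budget. Load equal membrane protein and look for a full-length band that is absent from the control.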